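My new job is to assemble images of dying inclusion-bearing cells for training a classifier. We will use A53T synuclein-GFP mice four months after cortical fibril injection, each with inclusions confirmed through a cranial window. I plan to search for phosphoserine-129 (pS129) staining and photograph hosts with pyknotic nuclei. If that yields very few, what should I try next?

Failed seeding would be everyone's first guess, but the window imaging excludes it.

What bothers me is hunting for badly damaged cells through a label they might not carry. Where damage and poor labelling go together, searching harder mostly finds more healthy cells. Microglia that develop without the actin regulator Arp2/3 are a warning: some lose much of their sorting marker, CD11b, for unknown reasons, so routine selection risks losing the most altered.

My search has that weakness. The few inclusions without pS129 in this line often sit beside pyknotic nuclei, also without explanation. I could wrongly decide that there is little death to photograph.

I'll rescan with pS129 switched off, locating intense, compact or flame-shaped GFP, then inspect nuclei and annotate pS129 last. Anti-GFP staining and TUNEL should help confirm the negative examples. I'll also identify hosts with GFAP and NeuN. By four months most are likely to be durable astrocytes, so for dying neurons I'll request tissue from before day 50.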